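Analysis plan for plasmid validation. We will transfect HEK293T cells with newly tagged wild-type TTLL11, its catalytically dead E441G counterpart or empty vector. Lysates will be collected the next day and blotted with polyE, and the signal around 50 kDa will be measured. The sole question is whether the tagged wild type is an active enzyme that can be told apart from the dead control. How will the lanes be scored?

We will compare wild type directly with E441G, using one equal-sized box per lane, correcting for loading and confirming that both proteins are expressed. Finer boxes are needed when scoring the tubulin activity of microtubule-binding mutants such as I594W or R601E, because an unidentified polyE band between α- and β-tubulin persists while their tubulin signal falls. This study includes no such mutant. E441G stays at background, so a gain above it shows catalysis, whichever protein carries the signal. We will accept the construct if its whole-region signal clearly exceeds both controls.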